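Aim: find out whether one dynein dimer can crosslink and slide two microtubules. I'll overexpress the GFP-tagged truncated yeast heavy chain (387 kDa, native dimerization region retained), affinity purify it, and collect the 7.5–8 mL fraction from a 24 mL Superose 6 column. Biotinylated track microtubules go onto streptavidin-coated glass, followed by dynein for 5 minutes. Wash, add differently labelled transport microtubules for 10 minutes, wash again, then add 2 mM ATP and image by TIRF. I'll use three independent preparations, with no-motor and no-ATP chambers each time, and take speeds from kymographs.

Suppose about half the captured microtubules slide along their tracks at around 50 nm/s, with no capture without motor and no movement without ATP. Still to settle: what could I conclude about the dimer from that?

The controls would show that capture requires the motor preparation and that movement requires ATP. A clump of active dyneins would pass both, bridging two microtubules with separate motors. Attributing sliding to one dimer therefore rests on the size-exclusion step.

On a 24 mL Superose 6 column, 7.5–8 mL is essentially the void volume, where material of many megadaltons emerges. A dimer of about 775 kDa should enter the pores and elute at roughly 11–13 mL. Its elongated shape could bring it somewhat earlier, but hardly to the void. The chosen fraction thus selects for aggregates or large oligomers. Even a minority of these could explain the sliding, since multivalent particles capture microtubules well and survive washing, and here they are probably the majority. Three preparations would repeat the same selection, and 50 nm/s does not reveal motor number.

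The result would show that this dynein material crosslinks and slides microtubules, most likely as multimotor assemblies, but would not establish whether one dimer can. The remedy is to calibrate the void, collect the included dimer peak, and confirm its mass by mass photometry or multi-angle light scattering. Sliding should then be tested at low motor density, looking for overlaps driven by a single spot with the brightness and two-step bleaching of two GFPs.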